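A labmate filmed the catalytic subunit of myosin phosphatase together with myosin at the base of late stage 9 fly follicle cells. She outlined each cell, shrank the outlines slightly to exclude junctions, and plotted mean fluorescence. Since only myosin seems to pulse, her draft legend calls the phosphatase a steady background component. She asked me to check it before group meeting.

Such traces arise when phosphatase gathers at the myosin patch at the expense of the surrounding basal surface. A slightly shrunken outline still contains both gain and loss, so they largely cancel. Before keeping that legend, she should align each cell across frames, average its myosin images, and fix a small box within the brightest patch away from junctions. She should then plot bleach-corrected, mean-normalized phosphatase for the box and the entire cell alongside myosin. If only the box follows myosin's rhythm, the legend should describe redistribution at a nearly constant basal level.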